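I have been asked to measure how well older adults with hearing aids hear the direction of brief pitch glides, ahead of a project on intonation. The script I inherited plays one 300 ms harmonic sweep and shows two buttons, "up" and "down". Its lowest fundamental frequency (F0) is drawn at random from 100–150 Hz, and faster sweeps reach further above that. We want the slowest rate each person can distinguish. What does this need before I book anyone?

My worry is that listeners partly answer "up" for high sounds and "down" for low ones. Randomizing F0 makes height useless, but people still use it. My steepest falls reach highest, so they may get called "up".

I'll switch to odd-one-out: a reference of random direction, then its copy and its reversal in random order, asking which differed from the first. All three will cover exactly the same F0 range, so height favors neither answer. That measures discrimination without proving anyone can name directions. To check, I'll plot each direction's accuracy against base F0 and rate.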